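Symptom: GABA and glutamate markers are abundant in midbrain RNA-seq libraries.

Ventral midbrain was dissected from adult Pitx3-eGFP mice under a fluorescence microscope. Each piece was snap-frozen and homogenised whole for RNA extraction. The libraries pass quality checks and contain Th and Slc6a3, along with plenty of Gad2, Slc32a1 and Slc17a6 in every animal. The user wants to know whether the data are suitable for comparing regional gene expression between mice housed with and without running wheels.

Explanation: A bulk library reflects whichever cells reach the lysis buffer. That causes trouble when adult Pitx3-eGFP cells are dissociated, sorted and treated as pure dopamine neurons. The reporter includes Dat-low neurons, about half non-dopaminergic, whose share can climb from roughly a tenth to over half. Such sorts need an additional identity marker and a composition check against sections.

These samples were homogenised whole. Fluorescence only guided the dissection, and cells were never selected by label or survival. Ventral midbrain normally contains many GABAergic and glutamatergic neurons, so their transcripts belong in a regional profile.

Action: Continue with the standard analysis.

1. Confirm that dissection boundaries were consistent between groups.
2. Inspect sample clustering for outliers and batch effects.
3. Filter weakly expressed genes, normalise the counts and test the housing effect, treating mice as replicates and accounting for shared cages and batches.
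4. Control the false discovery rate and report the findings as changes in ventral midbrain tissue.

These markers give no reason to discard or remake the libraries.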